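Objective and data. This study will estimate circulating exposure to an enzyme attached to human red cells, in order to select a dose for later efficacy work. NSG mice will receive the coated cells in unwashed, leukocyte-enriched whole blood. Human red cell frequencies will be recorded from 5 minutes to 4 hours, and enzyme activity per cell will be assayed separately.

Analysis. Exposure will not be scaled to the 5-minute sample. Early sequestration depresses that value, so normalized counts will probably climb past 100%, inflating exposure and leading to underdosing. Instead, each inoculum will contain 20 µl of washed fluorescent mouse red cells. Recovery will equal the sampled human-to-tracer ratio divided by the preinjection ratio. Exposure will be the area under the curve of recovery × cells injected × activity per cell. Because the rebound is poorly characterized, a pilot with frequent bleeds from 1 minute will check its timing.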